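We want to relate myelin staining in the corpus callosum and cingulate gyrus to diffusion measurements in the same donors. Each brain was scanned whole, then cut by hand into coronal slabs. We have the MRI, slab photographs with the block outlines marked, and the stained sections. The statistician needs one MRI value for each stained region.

Locate the tissue before extracting values.

1. Make left and right 3D MRI masks, and register each photograph twice. The hemispheres apparently slide front to back as the fissure opens or closes, so one smooth surface can misplace precisely these blocks.
2. Match grayscale photographs at MRI resolution using modality independent neighborhood descriptors, which tolerate differing contrast.
3. Fit rigid, affine, then in-plane transformations, the last with about 32 control points, so that large errors go first.
4. Optimize in-plane and depth displacements together, since sideways warping cannot repair depth. Allow about 7 mm, because 3 mm can be too tight.
5. Blend as T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline, so that no seam crosses a block.
6. Check gray-white overlays, folding and independent landmarks, because support for blending is only visual.
7. Refine each section linearly against MRI within about 2 mm of depth, since it lay beneath the photographed face. Then extract values from the mapped regions.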